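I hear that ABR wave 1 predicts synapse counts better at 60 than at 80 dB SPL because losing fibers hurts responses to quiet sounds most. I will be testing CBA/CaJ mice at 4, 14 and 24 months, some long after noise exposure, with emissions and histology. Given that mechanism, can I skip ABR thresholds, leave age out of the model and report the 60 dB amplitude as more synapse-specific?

Expect better prediction, but that mechanism is only one possibility. Responses nearer threshold might instead track accompanying age-related hearing loss. The advantage survives adjustment for emissions, which weakens this alternative without eliminating it.

Compare cross-validated errors against histology at 60, 70 and 80 dB, then repeat with age and ABR threshold as covariates. If 60 wins twice, it carries synapse information beyond them. Winning only unadjusted leaves specificity open, since age adjustment also removes real synapse variation. If it never wins, retain 80. Keep the thresholds and run both analyses.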